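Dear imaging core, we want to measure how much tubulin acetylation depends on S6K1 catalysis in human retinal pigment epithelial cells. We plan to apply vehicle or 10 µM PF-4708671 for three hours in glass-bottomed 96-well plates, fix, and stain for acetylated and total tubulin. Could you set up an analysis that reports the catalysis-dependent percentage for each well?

Thanks for the details. That percentage would assign everything the treatment does to the one function it targets. Because a protein's jobs rely on common parts, disabling one can disable others and inflate the estimate. The gene regulator YAP offers a warning: a mutation used to detach its partner TEAD also weakens association with SRF, making TEAD seem necessary for responses that don't need it.

In your case, catalysis could be credited with work done by S6K1 in another way. This drug lowers acetylation in a prostate cancer line, possibly by depleting dephosphorylated, cytoplasmic kinase. We can only suspect the same in retinal cells.

PF-4708671 drives Thr389 phosphorylation up as it blocks activity, unlike stress, which brings both down. You therefore can't assume that non-catalytic functions survive. Before booking, please blot a three-hour dose series for phospho-Thr389, phospho-S6, acetylated tubulin and their totals, judging inhibition by phospho-S6. Then add S6K1-depleted wells, with and without drug, and rescue wells expressing wild-type or kinase-dead protein. Kinase-dead rescue would argue that catalysis is dispensable. Meanwhile, we'll divide each well's acetylated-to-total ratio by the vehicle ratio and label the column "fold change with drug".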